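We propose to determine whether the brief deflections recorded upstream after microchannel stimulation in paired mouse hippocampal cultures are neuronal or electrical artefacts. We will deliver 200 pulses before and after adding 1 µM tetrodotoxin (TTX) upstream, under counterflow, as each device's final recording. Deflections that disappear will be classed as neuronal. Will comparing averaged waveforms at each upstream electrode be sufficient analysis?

Review: A blocker applied beside a stimulation site may act beyond its compartment, which misleads whenever that site must remain functional. Upstream TTX does suppress most downstream responses to channel stimulation, probably by reaching the axons, so transmission studies should use CPP and CNQX at 50 µM each.

The same spread may well occur here, but it cannot change the classification. A backward-travelling spike disappears whether it is stopped in the channel or in the upstream chamber, and an electrical artefact survives either way. No downstream response enters the analysis. Paired average waveforms are sufficient, and I support using TTX as proposed.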